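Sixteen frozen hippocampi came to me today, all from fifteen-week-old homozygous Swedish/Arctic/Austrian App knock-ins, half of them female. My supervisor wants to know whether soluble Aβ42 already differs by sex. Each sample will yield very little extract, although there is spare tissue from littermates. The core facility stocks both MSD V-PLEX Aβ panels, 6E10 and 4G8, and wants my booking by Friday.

I get one attempt per hippocampus, so the spare tissue should make this decision. It would be easy to cross off 4G8 because its binding site contains the Arctic residue. Yet that could discard the better assay, since 4G8 is said to be more sensitive in just this sort of brain. An epitope map shows neither how much binding survives nor how much background an extract produces. The claim comes from only one group, without numbers, so I will book both.

I will pool the spare soluble extract, split it, and run matching serial dilutions starting from neat, with spiked aliquots alongside. The winner is the panel that still quantifies endogenous Aβ42 at the highest dilution while diluting linearly and recovering the spike. Aβ40 gets its own verdict. Should the core allow only one panel, I will take 4G8.

Winning would not prove that it reads Arctic peptide at full strength. Both sexes make the same peptide, though, so their fold difference should hold. I will give that and Aβ42/Aβ40, and label concentrations as relative to the kit calibrator.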